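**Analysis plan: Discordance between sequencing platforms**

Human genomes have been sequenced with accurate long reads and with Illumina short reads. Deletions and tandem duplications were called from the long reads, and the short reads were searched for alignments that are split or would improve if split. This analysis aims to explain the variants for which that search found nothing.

Absent support cannot establish that a junction matches the reference, because unsupported duplications commonly have distinctive breakpoints that were sequenced badly. Two measurements will therefore precede any attribution.

**Alleles.** For variants at least 4 kb apart, we will assemble allele-specific consensuses with 2 kb flanks. Each must contain one correctly sized event, closely match at least three spanning reads and show no residual variants.

**Expected support.** We will divide the number of read-length breakpoint windows that favour the variant-edited reference over the original by the total number of such windows.

**Clean coverage.** Short reads will be mapped to each allele, and only breakpoint crossings free of mismatches and indels will count. Supported variants will provide the comparison.

**Classification.** Expected support below 0.3 will denote an uninformative junction. Values from 0.5 upward will suggest poor sequencing when clean reads are scarce (under five at 50×), and will otherwise prompt a review of alignment and calling thresholds. We will tabulate fractions by variant type, allowing combined causes.

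**Limits.** These counts cannot separate dropout, base errors and mismapping, and complex loci may behave differently.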